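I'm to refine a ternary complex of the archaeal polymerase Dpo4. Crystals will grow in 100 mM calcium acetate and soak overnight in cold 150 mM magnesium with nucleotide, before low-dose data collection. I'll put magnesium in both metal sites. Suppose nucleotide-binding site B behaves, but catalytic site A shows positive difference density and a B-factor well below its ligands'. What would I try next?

Radiation damage is the stock explanation for odd density around carboxylates, but the low dose makes it unlikely.

My model assumes that the last solution erased the crystal's history. If a heavier occupant survives a soak and I build its lighter replacement, refinement has electrons left over, and absorbs some by lowering the B-factor. Calcium ions have 18 electrons and magnesium ions 10, so that would fit. Merely tightening restraints would leave me overstating magnesium, and sodium adds no electrons.

Polymerase lambda can keep roughly 70–80% calcium at A after a day in magnesium, despite full exchange at B or considerable product. With the cause unknown and the evidence narrow, this is only a lead for Dpo4.

I'd first refine A as 0.7 calcium plus 0.3 magnesium, total at most one, with B-factors near the coordinating atoms', and then try other starting ratios. If the idea is right, the runs should converge, the difference peak should flatten, and a sufficiently sensitive anomalous map should show a peak at A.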